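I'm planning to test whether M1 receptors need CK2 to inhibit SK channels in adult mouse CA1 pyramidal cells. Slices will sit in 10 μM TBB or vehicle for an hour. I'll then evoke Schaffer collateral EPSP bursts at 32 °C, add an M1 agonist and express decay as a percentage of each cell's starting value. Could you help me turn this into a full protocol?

Build the protocol around SK current, because your EPSP comparison could mislead you. In juvenile rat CA1 at room temperature, TBB alone lengthens decay by roughly 20–40%, and it slows decay even with SK channels blocked. The agonist can then look ineffective while still roughly halving somatic SK current. Setting each starting value to 100% conceals the slowing.

Labs differ in what they find, so establish what happens in your warm mouse slices.

1. Incubate for at least an hour in vehicle, 10 μM TBB or 10 μM TMCB, a second CK2 inhibitor.
2. Before adding agonist, compare decay in milliseconds across groups at similar membrane potentials and EPSP sizes. Put a confidence interval on each difference from vehicle. This reveals a shift, though it cannot explain a missing response.
3. For current recordings, use perforated patch with 80 μg/ml gramicidin, in 1 μM TTX and 10 μM XE-991.
4. Step from −50 to +10 mV for 100 ms and return to −50 mV. Measure the tail at baseline, in agonist and finally in 100 nM apamin.
5. Calculate the fraction remaining as (agonist tail − apamin tail)/(baseline tail − apamin tail). Compare groups with confidence intervals. If CK2 is required, its inhibitors should push this fraction toward 1.

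Those recordings address the soma only and have not been compared with spine measurements. For synapses, let step 2 guide you. If its interval rules out a meaningful shift, keep normalized decay and confirm any block with a chemically unrelated inhibitor. If decay is slower or the interval is wide, suppress CK2 another way and repeat the comparison. Should that also slow decay, report a lost EPSP response as inconclusive and confine your conclusion to the somatic current.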